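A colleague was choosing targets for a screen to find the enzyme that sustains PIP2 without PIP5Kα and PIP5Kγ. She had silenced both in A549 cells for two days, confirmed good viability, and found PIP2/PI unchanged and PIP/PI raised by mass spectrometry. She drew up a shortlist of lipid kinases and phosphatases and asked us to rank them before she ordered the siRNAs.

The screen assumes PIP2 was sustained, which she has not shown. This double knockdown can lower PI in living cells, concealing PIP2 loss and inflating PIP/PI. Before ranking anything, she should compare PI, divided only by its internal standard, across identically seeded cultures, alongside cell counts. Unless the confidence interval rules out a meaningful fall, she needs an independent normalizer. If that proves too noisy, PIP2 abundance is undetermined, and her next experiment should be a 30-minute pan-PIP5K inhibitor titration with PI checked again.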